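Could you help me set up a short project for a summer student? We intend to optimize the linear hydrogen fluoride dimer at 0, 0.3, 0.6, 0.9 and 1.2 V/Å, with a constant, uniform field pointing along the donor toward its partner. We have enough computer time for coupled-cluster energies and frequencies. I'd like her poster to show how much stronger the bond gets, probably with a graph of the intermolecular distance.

Build the poster around binding energy. In this dimer, the distance graph will be almost level even though binding increases beyond about 0.5 V/Å.

Have her optimize both the dimer and a lone HF molecule at all five fields, with the lone molecule's dipole along the field. CCSD/aug-cc-pVTZ works for structures and harmonic frequencies, with CCSD(T) energies extrapolated to the basis set limit. She should then take D(F) = 2E_HF(F) − E_dimer(F). Matching the fields matters most, because reusing the zero-field monomer credits the bond with energy that the molecules would gain anyway.

At 0 and 1.2 V/Å, she should repeat the subtraction with each monomer frozen in the shape and orientation it has in the dimer, still in the matching field. This interaction energy describes the contact itself. If it follows D, she can show D alone, and otherwise she should show both.

Put the donor stretch's red shift, less the lone molecule's shift, in a small supporting panel. Give the central panel to D against field.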